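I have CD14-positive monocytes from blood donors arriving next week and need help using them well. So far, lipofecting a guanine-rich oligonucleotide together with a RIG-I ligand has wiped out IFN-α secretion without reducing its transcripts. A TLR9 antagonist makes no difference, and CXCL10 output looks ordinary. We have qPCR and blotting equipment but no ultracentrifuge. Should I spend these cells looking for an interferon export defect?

Spend them on measuring protein synthesis. G-rich DNA can shut down translation and reduce viability independently of TLR9, while CXCL10 keeps being made. Its ordinary output therefore gives no reason to assume an interferon-specific defect.

Split each donor's cells into untreated wells, ligand plus your oligonucleotide, and ligand plus the same mass of a version with thymines in place of the terminal guanines. At about six hours, pulse with 1 µg/ml puromycin for ten minutes. Immunoblot for puromycin and normalize each lane to total protein staining. A much weaker signal than with the control oligonucleotide indicates global shutdown. Assess viability in parallel wells.

The blot cannot resolve individual transcripts. For that, borrow an ultracentrifuge, fractionate polysomes at about eight hours, and run spike-normalized RT-qPCR. Escape would appear as CXCL10 moving to heavier fractions while IFNB1 moves to lighter ones. Direct translation evidence comes from THP-1 cells, so verify it in your donors.

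To address export, measure interferon in lysates, using brefeldin A as a positive control for retention.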